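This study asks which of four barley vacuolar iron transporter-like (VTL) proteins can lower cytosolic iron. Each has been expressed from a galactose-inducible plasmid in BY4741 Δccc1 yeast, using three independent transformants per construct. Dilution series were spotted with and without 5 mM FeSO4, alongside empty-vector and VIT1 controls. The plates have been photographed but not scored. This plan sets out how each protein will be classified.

The usual rule would call a protein inactive when all three transformants fail. We will not apply it, because replicates share one background, and BY4741 can conceal VTL rescue that is visible in the W303 derivative DY150.

Every negative will be labelled "inconclusive in BY4741" and reassayed in DY150 Δccc1, with all controls rebuilt in that background. Outgrowing the empty-vector mutant on high iron, even modestly, will count as rescue. Because the strain effect is sparsely documented, we will report both backgrounds side by side. Any further candidates will go directly into DY150.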